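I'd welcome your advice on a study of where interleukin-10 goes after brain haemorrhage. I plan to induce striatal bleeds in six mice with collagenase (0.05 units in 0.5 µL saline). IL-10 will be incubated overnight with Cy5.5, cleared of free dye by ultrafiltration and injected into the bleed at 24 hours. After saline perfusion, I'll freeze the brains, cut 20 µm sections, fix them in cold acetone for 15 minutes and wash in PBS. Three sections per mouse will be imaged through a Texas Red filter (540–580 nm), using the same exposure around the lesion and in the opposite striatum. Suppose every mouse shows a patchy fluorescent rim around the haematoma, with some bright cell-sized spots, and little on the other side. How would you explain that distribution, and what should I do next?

The obvious reading is that IL-10 spreads to the edge of the haematoma and is bound or taken up by cells there, perhaps microglia and macrophages. That requires the light to come from Cy5.5.

However, the tissue around a bleed fluoresces by itself. Degrading red cells, haem breakdown products, oxidised lipids and dying cells emit broadly across green to red wavelengths, and phagocytes concentrate this material into bright, cell-sized spots. A patchy rim is just what you could see with no label at all. Perfusion does not remove blood that has escaped into tissue, and the opposite striatum cannot control for this because it has no injury. Agreement among six mice does not help either, since all six have a bleed.

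Your filter makes this much more serious. Cy5.5 absorbs maximally near 675 nm and emits near 695 nm. Light at 540–580 nm excites it poorly, and a typical Texas Red bandpass emission filter rejects most of its output. You would be imaging where tissue fluorescence is strong and the tag is barely detectable.

First reimage with a Cy5.5 set, exciting at roughly 650 nm and collecting around 690–740 nm, and confirm detection with a spot of conjugate. Compare against haemorrhage mice given vehicle or unlabelled IL-10, matched for timing, processing and exposure. Genuine label should exceed their background in the far red, whereas autofluorescence will usually appear in several channels. If you find a specific signal, a similarly sized labelled control protein will help distinguish IL-10 targeting from general uptake, and cell markers can then identify the cells.

As imaged, the rim and spots are most likely autofluorescence from the injury, and they do not tell you where the IL-10 went.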